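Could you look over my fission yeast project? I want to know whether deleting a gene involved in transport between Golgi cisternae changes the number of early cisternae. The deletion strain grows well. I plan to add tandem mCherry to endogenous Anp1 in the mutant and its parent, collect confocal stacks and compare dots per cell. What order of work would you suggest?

Start by testing the marker. In the budding yeast mutant ecm9Δ, which also grows well, Anp1 is hard to tag with 3×mCherry, and most Golgi glycosyltransferases are reduced in purified Golgi. The evidence is confined to failed constructions and one purification approach, so you must find out whether your fission yeast mutant behaves similarly.

1. Transform both strains side by side, targeting anp1 and, separately, a locus you know tolerates the tag.
2. If that control fails too, fix the transformation. If anp1 alone fails, and only in the mutant, try a different marker or tag, though neither is sure to work. Any claim of lethality needs tetrads.
3. Once you have strains, measure whole-cell fluorescence and fluorescence in dots. A fainter or more scattered signal can lower the count with no cisternae lost.
4. Repeat the imaging with an early Golgi protein that is not a glycosyltransferase, checked in both strains.

Agreement falls short of proof, since unrelated proteins may also depend on Golgi recycling, but require it before you report altered cisterna numbers.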